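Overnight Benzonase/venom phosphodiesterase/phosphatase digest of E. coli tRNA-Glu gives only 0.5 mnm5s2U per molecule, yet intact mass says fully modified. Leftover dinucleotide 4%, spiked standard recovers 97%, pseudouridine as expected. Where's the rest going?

My best bet is that the rest is in a digestion product you aren't monitoring. With these enzymes, extensive digestion can release part of the mnm5s2U as a species 154 Da heavier, apparently as the resistant dinucleotide is cleaved. Neither a small dinucleotide peak nor good recovery of free nucleoside rules this out.

1. Look for that product first. Search the whole chromatogram at m/z 458.1 ± 0.2 (456.1 in negative mode), and confirm by isotope pattern, base fragments and absence from an enzyme blank. Its structure and yield are not established, so it may not explain the whole gap. Adding it to the nucleoside and dinucleotide (610.1) is only semiquantitative without separate response factors.

2. The nucleoside is being oxidized, which a spike added after digestion would miss. Trace metals and peroxides desulfurize 2-thiouridines while leaving pseudouridine untouched. Compared with mnm5s2U (m/z 304 to 172), look for mnm5U (288 to 156) and the 4-pyrimidinone product (272 to 140). Digest for 2 to 3 hours at 37 °C, no higher than pH 8, with fresh buffer and about 0.1 mM each of deferoxamine and BHT, then inject promptly.

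3. The calibrant concentration is wrong. A spike from the same stock recovers perfectly even if the stock is stronger than labeled, which would make you read low. Check it by UV using a 2-thiouridine coefficient at the matching wavelength and pH, or against an independent lot.

4. You are overestimating the amount of tRNA-Glu. Other tRNAs also contribute pseudouridine, and a heterogeneous background is easy to miss by intact mass. Check that m2A is near one per molecule and that m7G and dihydrouridine, which tRNA-Glu lacks, are absent. Repurify if they appear.

Next, digest for 2, 6 and 16 hours at two enzyme doses, following all three forms, alongside the free standard incubated in the complete mix. A falling standard means degradation. A flat 0.5 points to calibration or purity only if the other forms are negligible. A rising signal means slow release, possible if your 4% came from uncalibrated areas or missed longer fragments. In that case, try predigesting with nuclease P1 near pH 5.5, and recheck all three forms.

If it remains unresolved, report 0.5 as a lower bound and measure occupancy from the anticodon fragment of an RNase T1 digest, which needs no nucleoside standard. Meanwhile, I would trust the intact mass, provided it clearly resolves the species 16 Da lighter.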